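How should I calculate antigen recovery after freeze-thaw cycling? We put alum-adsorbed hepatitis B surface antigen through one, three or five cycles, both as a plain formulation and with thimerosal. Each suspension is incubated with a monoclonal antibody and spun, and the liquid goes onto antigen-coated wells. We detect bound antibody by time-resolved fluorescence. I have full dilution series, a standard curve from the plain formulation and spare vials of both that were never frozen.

Use those spare vials to give each formulation its own standard. Spinning removes the alum, but dissolved thimerosal follows the free antibody into the wells. There it can reduce the maximum signal and alter the slope, apparently by affecting the coating antigen or antibody. A fluorescent label depends on that same binding step. Because fewer counts mean more antigen, your plain standard could make damaged vials look well preserved.

Rerun each cycled sample beside never-frozen material with identical antigen, adjuvant, buffer and preservative, using the same dilutions. Fit a four-parameter logistic curve to that control. Hold its top, bottom and slope fixed for samples of that formulation, and estimate only EC50, the nominal concentration at the curve's midpoint. Percent remaining is 100 × control EC50/sample EC50. Check that the cycled samples really follow the control's shape.

Dividing your existing results by zero-cycle values need not fix the problem, because different curve shapes can produce errors that vary with concentration. The size of the bias is unestablished, so overlay the two never-frozen curves on your reader. If they coincide, one standard will do.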